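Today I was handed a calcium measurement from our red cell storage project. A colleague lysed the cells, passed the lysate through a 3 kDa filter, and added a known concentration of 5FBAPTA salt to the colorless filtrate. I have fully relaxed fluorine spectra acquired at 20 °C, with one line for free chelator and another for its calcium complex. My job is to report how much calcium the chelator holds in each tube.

Could some bound chelator be invisible here? In loaded red cells at this temperature it can be, apparently because the calcium complex sticks to protein and its line broadens away. But the filter removed hemoglobin and the other proteins before any chelator went in, so that binding partner is gone. I will simply integrate the free (F) and bound (B) lines and multiply B/(F + B) by the chelator concentration. There is no reason to rerun at 37 °C or adjust upward. I will label the answers as chelated calcium in the filtrate.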